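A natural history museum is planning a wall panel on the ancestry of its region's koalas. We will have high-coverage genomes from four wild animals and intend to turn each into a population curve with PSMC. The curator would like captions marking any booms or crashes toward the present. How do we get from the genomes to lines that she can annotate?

Start with what is measured. The density of heterozygous sites along a genome reflects how long ago its two copies shared ancestors. PSMC uses this to fit population sizes over time intervals that the analyst groups. Each curve is thus a product of both the genome and the grouping.

The default, `"4+25*2+4+6"`, assigns one size to the four youngest intervals. The pattern `"2+2+25*2+4+6"` assigns them two, and `"1+1+1+1+25*2+4+6"` assigns them four. In practice, finer grouping makes a lone spike disappear in some koalas and appear in others. It follows that no single run is a dependable cure, and that detecting an added spike requires the unsplit baseline.

Therefore, fit all three to each genome, vary nothing else, and overlay them. The animal's history is identical across runs, so a peak that switches on and off earns no caption. An ever-present spike needs a data quality check and independent support before earning one.

Print the default where the lines agree without spikes. Where they differ, print the line with the smallest isolated peaks, a convention that is not known to improve accuracy. Put the rule, chosen patterns and remaining curves in the exhibit's notes.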